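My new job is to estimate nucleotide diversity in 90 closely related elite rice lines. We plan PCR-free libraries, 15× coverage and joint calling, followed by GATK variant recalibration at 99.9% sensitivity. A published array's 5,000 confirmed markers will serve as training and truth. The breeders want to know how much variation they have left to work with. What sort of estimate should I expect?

Before guessing, I should ask where the acceptance threshold comes from. It will be set by the worst-looking members of a reference collection that nobody selected for quality in our data. Whenever a threshold must accommodate true cases with poor signals, false cases with equally poor signals can clear it too.

Here only five markers may fall below the line. Any further markers with strand bias or doubtful mapping must pass, and training on them probably makes artifacts look more respectable. I'd therefore suspect an overestimate of diversity, which would falsely reassure the breeders. Indirect evidence in tomato points towards extra false SNPs, but it gives me no size for rice.

To get an estimate I can defend, I need markers that are well called in these particular reads as well as confirmed. I'll retrieve their raw records and reject those with QD < 2, FS > 60, MQ < 40 or SOR > 3, after checking that the limits suit our distributions. Then I'll recalibrate the unfiltered callset with the retained markers as both training and truth. A second run with the full list should show how much the estimate depends on that cleaning.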